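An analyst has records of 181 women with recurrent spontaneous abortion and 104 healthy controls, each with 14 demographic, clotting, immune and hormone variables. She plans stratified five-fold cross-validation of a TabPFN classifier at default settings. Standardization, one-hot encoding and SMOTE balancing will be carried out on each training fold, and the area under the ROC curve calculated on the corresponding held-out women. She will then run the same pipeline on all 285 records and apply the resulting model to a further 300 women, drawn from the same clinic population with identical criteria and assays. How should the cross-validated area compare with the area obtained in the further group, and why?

My first question is whether the held-out women can influence training. SMOTE before splitting would leak information through synthetic neighbours, but here it is confined to each training fold, as are scaling and encoding. The test women remain unseen, and default settings mean there is no optimism from tuning.

I also wonder whether SMOTE suits TabPFN, which treats the synthetic rows as real examples. It could distort the predicted probabilities, but the area depends only on ranking. Any loss of ranking ability would affect both evaluations, because the pipeline is the same.

That leaves training size. Each fold learns from 228 women, whereas the final model learns from 285. With 14 variables, I would expect those extra records to add little, roughly 0.01 or less. The further women share the population, criteria and assays, so I see no reason for a systematic drop.

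I therefore expect the two areas to be about the same, with cross-validation very slightly pessimistic on average. Sampling variation of roughly 0.02–0.04 in their difference will probably outweigh that bias, so either could come out higher.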